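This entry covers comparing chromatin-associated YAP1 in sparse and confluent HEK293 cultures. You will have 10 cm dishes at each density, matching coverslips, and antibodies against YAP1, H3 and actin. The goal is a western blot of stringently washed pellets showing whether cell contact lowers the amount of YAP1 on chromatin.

A quick native preparation may report washed-out YAP1 as unbound. Reserve ordinary fractionation for localization.

1. Rinse away medium, whose amines consume crosslinker.
2. Apply 1 mM DSP in PBS for 30 minutes to trap complexes, then quench with Tris.
3. Lyse with 6 M guanidine and spin to remove background, including actin.
4. Wash five times with PBS, because guanidine precipitates SDS.
5. Sonicate in LDS/DTT and heat (70°C, 10 minutes) to reverse crosslinking.
6. Compare against no-DSP dishes and stained coverslips, since losses differ unpredictably between labs.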